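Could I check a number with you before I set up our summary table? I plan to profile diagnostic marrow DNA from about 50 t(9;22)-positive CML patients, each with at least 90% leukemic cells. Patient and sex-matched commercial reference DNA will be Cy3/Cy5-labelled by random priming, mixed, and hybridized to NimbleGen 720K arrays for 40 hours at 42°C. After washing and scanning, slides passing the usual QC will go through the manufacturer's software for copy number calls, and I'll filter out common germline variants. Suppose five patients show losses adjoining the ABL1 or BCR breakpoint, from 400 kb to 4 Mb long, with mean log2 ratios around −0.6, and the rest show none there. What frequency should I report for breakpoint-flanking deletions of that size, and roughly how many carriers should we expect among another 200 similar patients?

The count depends first on whether deletions of this size could be missed. A 720K whole-genome array has a probe every few kilobases, so even a 400 kb loss spans roughly a hundred probes. A single-copy loss in 90% of cells has a theoretical log2 ratio of log2(0.55), about −0.86, and the observed −0.6 fits ordinary array compression. Normal cells or subclonality would have to dilute the signal severalfold to hide such a long segment. That is unlikely at this purity, particularly since these deletions generally arise with the translocation and are present throughout the clone. The array cannot see the balanced translocation itself, but only the lost DNA is being counted.

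The opposite concern is that some losses are unrelated to the translocation. The reference is not patient-matched, and 22q11 contains segmental duplications and common copy number variants. However, common variants are being filtered, and rare inherited losses of 400 kb to 4 Mb would seldom happen to adjoin a breakpoint. GC-related waves are also generally much shallower than −0.6. Losses extending centromeric from ABL1 or telomeric from BCR would fit the familiar derivative chromosome 9 deletions, which occur in roughly 10–15% of CML patients.

The frequency to report is therefore 5/50, or 10%, with an exact 95% confidence interval of about 3–22%, labelled as breakpoint-flanking deletions of 400 kb to 4 Mb. The denominator should be the number of patients whose arrays pass QC, and anyone with losses on both sides counts once. Among another 200 similar patients, about 20 carriers are expected. Allowing for both the uncertain frequency and sampling in the new group, a rough prediction range is 6–45.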